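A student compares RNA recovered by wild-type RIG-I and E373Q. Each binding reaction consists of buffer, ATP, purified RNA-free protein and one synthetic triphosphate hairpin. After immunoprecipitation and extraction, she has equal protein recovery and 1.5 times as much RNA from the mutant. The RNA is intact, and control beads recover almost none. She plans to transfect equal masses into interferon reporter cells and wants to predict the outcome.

Question 1. When would extra RNA on this mutant conceal a loss of stimulatory ligand?

That happens when the overexpressed protein is recovered from infected cells. Unable to release host duplexes through hydrolysis, it apparently becomes occupied by them in place of viral RNA, and its cargo gives little or no reporter response. This explanation requires competing host RNA.

Question 2. What should the student expect from her samples?

She should expect about equal activity per nanogram. The hairpin is the only RNA in her reactions, so both proteins captured the same molecule and nothing could displace it. Extraction removed the proteins, leaving the reporter cells with equivalent material. Her larger yield can be read at face value as more ligand recovered.

Question 3. How should she finish the comparison?

She should proceed with equal masses in the reporter's responsive range, using replicates and her usual mock-transfection control. Total recovered activity is activity per mass multiplied by yield, so she predicts about 1.5 times as much for the mutant. That conclusion applies to this defined binding reaction.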